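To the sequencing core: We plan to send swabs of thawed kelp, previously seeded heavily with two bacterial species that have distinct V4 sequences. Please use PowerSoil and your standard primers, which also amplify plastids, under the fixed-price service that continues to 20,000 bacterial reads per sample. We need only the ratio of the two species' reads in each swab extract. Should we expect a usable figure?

Your sampling rubs a host that shares the marker being counted, and that can dilute the wanted signal. Swabs damage kelp cells, probably releasing chloroplast DNA, and bead-beating can add to the carryover. You may well see many chloroplast reads.

To spoil your answer, though, they would have to enter the calculation or leave too few bacterial reads. Your ratio contains only the two species' counts, and your service fixes bacterial depth however much host sequence accompanies it.

Expect a well-determined read ratio wherever both species are common. Send the swabs as planned, and we'll process them normally.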